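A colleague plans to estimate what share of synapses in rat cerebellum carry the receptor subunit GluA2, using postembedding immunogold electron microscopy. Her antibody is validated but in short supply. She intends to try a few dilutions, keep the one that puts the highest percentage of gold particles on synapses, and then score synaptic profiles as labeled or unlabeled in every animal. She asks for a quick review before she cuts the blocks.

The step I would change is the choice of dilution. The percentage of gold on synapses describes where the label lands, whereas her result depends on how many synapses receive any.

These two measures can come apart. In array tomography of mouse cortex, some validated glutamate receptor antibodies keep roughly the same share of their puncta at synapses across a hundredfold dilution, while detected synapses per volume fall about two- to eightfold. Picking the best share there can forfeit more than half the detections. Whether gold labeling in cerebellum behaves this way is an open question, which she can settle with one pilot block.

1. Label neighboring sections at the usual dilution, at 5-fold and 25-fold weaker, and with no primary antibody. Prepare replicate grids, and hold the gold conjugate and incubation times constant.
2. Photograph systematically sampled fields from the same layer, and identify synapses by ultrastructure. Fix the particle count and distance that define a labeled synapse before scoring.
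3. For each condition, record both the share of particles at synapses and the number of labeled synapses per unit area.
4. Shift the synapse outlines a few micrometres and rescore to estimate chance overlap.
5. Confirm that the share is well above chance and that the grids without primary antibody yield few labeled synapses. Discard any dilution that fails to beat both controls clearly.
6. Take the weakest remaining dilution that preserves the density of labeled synapses. Go weaker only if the share improves by more than its ordinary drift. That drift reaches about 15 percentage points in cortical arrays, and her replicates will help her judge it for gold.

If density is still rising at the strongest condition, she should add a stronger one. I would approve the plan with this pilot included, and have her order more antibody if preserving the count requires it.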